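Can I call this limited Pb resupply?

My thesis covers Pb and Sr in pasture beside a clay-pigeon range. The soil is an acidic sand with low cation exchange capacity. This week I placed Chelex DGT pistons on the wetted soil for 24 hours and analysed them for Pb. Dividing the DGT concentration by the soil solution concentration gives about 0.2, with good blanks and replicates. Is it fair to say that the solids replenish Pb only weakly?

A ratio like yours arises when the sampler drains Pb from the adjacent porewater faster than the solids replace it. That reading holds provided the device only takes metal away.

It can fail with TK100, a resin often chosen for joint Pb and Sr work, whose released protons apparently strip Pb from particles and boost the ratio severalfold, especially in sand like yours. Your pistons contained Chelex, however, which is the appropriate resin for native Pb resupply. So yes, report limited resupply. You need neither a correction nor a repeat deployment.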